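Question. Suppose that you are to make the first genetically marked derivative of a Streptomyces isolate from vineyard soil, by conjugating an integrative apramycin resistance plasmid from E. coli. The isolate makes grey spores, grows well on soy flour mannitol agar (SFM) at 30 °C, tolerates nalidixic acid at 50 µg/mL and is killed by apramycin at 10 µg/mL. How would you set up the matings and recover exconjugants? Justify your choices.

Model answer. Natural drug resistance is the usual fear with soil isolates, but this one is sensitive to apramycin.

The harder problem is that the recipient has no history, so any recipe must be borrowed from its relatives. Conditions that suit one strain can allow another to grow vigorously while yielding no transfer at all, for reasons that are unknown. Here the tempting recipe is SFM with the nonmethylating donor ET12567/pUZ8002. If that alone were tried and the plates stayed empty, a workable isolate might be declared intractable.

Because the mating agar can decide whether any exconjugants appear, I would use casein starch agar alongside SFM from the first attempt. It contains 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7, and both media need 10 mM MgCl₂. On each I would test ET12567/pUZ8002 and the methylating donor S17-1, which can yield over tenfold more, since not every isolate restricts methylated DNA. The evidence is too narrow to name the winner beforehand.

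After 14–20 hours at 30 °C, I would overlay with nalidixic acid and apramycin and keep the plates for at least ten days. Late, shiny, nonsporulating colonies may be true exconjugants, so I would restreak them on selective agar without added magnesium or calcium, then confirm integration by PCR.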